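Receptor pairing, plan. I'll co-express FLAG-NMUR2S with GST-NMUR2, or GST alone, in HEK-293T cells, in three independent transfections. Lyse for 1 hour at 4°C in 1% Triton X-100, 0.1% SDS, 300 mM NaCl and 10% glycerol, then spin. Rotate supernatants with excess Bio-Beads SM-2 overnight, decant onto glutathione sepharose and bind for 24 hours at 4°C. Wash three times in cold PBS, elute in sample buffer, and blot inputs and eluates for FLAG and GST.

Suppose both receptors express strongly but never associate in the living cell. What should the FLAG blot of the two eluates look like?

FLAG-NMUR2S will probably appear in the GST-NMUR2 eluate and be weak or absent in the GST-alone eluate. The blot would look like a specific interaction even though the receptors never met in the cell.

The cause is the Bio-Beads step. Triton and SDS keep these membrane proteins soluble by covering their hydrophobic helices. An overnight incubation with excess SM-2 strips out that detergent while much of the cellular lipid remains, which is essentially how proteoliposomes are made. Receptors that were in separate micelles will end up together in vesicles or mixed aggregates. The spin comes before this step, so it cannot clear them, and detergent-free PBS washes will not break them up. Glutathione sepharose then captures GST-NMUR2 along with whatever shares its particle.

GST alone does not control for this. It is soluble and has no reason to enter those particles, so it reports only FLAG material that sticks to GST or settles with the resin. Heavy aggregation could put some signal in that lane too, and some FLAG may run as a high-molecular-weight smear. The inputs will look fine, and three transfections will simply reproduce the artefact.

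I should drop the Bio-Beads, since GST binds glutathione well in 1% Triton. I'll lyse in Triton or dodecyl maltoside without SDS, clear at about 100,000 × g, bind for 2–4 hours and keep detergent above its critical micelle concentration in every wash.

Two further controls are needed. One is an unrelated GST-tagged membrane receptor expressed at a similar level. The other is a mixture of lysates from cells expressing each receptor separately, which reveals association after lysis. With those changes, receptors that never associate should give FLAG in the inputs and only background in the eluates.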